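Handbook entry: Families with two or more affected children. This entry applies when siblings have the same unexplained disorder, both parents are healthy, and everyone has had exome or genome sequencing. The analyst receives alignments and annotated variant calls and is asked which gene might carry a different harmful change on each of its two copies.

Genotypes are inferred from reads, and slippage or ambiguous alignment near repeats can make a carrier parent appear homozygous reference.

1. Across all genes, collect those where the siblings share two or more rare heterozygous coding or splice-region variants. Ignore the parents, because requiring their calls loses true pairs.
2. Add parental genotypes to phase and rank, preferring one variant from each side, since both copies must be affected.
3. Examine parental reads before dismissing any variant called in neither parent, because a missed call is far likelier than the same mutation arising twice.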